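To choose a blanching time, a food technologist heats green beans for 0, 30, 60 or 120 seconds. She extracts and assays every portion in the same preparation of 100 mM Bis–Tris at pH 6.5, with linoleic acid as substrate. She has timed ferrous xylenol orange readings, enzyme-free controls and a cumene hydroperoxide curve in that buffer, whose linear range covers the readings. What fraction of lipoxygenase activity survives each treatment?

Control-corrected absorbance equals m × c, where c is product concentration and m depends on buffer, pH and hydroperoxide species. Consequently,

measured rate ratio = true rate ratio × m(blanched)/m(raw).

When buffers or pH values differ, m can differ despite the reagent's excess acid, and each condition needs separate standards. Here all portions share their buffer, pH and product, so m cancels and her single curve is sufficient.

She should divide corrected absorbances by its slope, fit initial rates per gram, and report rate(blanched)/rate(raw). The factor between cumene and linoleic hydroperoxides cancels too.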